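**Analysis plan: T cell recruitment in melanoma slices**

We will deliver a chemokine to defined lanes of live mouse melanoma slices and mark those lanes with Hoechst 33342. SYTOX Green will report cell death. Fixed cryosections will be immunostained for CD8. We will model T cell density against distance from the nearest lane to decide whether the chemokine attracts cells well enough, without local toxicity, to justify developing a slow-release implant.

**Lane coordinates.** All lane positions will come from sections imaged before hydration. Wetting fixed tumor cryosections spreads both dyes to every nucleus, so the immunostained slides cannot supply the model's distances or identify deaths in culture. The origin of the redistributed dye is unresolved, and this plan does not depend on it.

**Acquisition.** Lanes will receive 16 µM Hoechst during the closing 2 hours of delivery. Slices will then receive 0.5 µM SYTOX Green for 1 hour and be washed. Toxicity will be scored on the labeled surface of the intact slice. Following fixation and cryoprotection, serial 14 µm sections will be cut across the lanes and scanned dry, outlines included. CD8 staining will follow.

**Registration.** An analyst will align the scans by tissue geometry without viewing CD8 signal. Distance zero will be the center of each dry Hoechst band. Because registration accuracy has not been established, we will use wide distance bins and refit with shifted centers to assess sensitivity.

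**Inclusion.** Only sections with their own or an adjacent dry scan will enter the model used for the implant decision.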